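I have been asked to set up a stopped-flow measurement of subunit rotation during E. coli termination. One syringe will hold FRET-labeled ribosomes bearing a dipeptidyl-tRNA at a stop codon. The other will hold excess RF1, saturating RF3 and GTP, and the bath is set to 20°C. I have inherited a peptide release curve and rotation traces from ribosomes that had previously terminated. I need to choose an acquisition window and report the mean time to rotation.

Summing the inherited times would suggest a few seconds, about tenfold too short. My fresh complexes must pass through a slow activation that previously terminated ribosomes skip, and extra RF3 will not hurry it. I should expect roughly 30 s, so I will record the peptide-bearing complexes for several minutes, run a bleaching control, and fit that trace directly. Peptide release, around 0.5 s, cannot account for such a wait. I will also verify the cell temperature, because activation takes under a second at 30°C.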